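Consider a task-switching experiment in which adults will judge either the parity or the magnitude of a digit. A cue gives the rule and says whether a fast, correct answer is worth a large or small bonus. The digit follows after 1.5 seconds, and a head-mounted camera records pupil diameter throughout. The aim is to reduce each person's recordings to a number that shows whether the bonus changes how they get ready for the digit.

Fit a slope from −700 to +300 ms around the digit, and report it beside the usual pre-target size.

The reasoning starts from cued Stroop tasks with a fixed wait near two seconds. There, higher earned rewards speed dilation around the target without detectably changing pre-target size against a pre-cue baseline.

Approximate a participant's condition average near onset as p(t) = a + bt. The usual measure is a + bm − B, where m is the midpoint of its window and B is the pre-cue level. Two lines can have the same height at m and different values of b, so equal sizes do not imply equal responses. Least squares recovers the missing term:

b = Σ(t − mean t)(p − mean p) / Σ(t − mean t)².

Subtracting the last 500 ms before onset from size just after onset also cancels a. That size measure likewise detects the Stroop effect, so fitting a rate is not the only route.

The algebra cannot guarantee an advantage in task switching. Match display brightness, check timing by refitting to 0 ms, and test the bonus on both b and pre-target size.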